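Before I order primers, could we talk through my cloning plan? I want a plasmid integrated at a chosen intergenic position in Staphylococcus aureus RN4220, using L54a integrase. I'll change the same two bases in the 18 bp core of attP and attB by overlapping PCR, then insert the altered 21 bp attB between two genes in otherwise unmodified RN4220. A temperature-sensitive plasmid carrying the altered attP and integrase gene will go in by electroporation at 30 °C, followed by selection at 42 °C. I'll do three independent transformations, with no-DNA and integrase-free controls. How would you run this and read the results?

The host is not a blank background: RN4220 retains the natural L54a attB in the lipase gene geh, and the integrase can act there too. Matching mutations redirect integration only if they prevent pairing with that site. Strand exchange depends on identity within a short overlap, so two changes in an 18 bp core may discriminate poorly. Meanwhile, the transplanted 21 bp site may lack helpful flanking sequence, favouring the native competitor.

Selection at 42 °C rewards integration anywhere and can also leave some survivors carrying free plasmid. The integrase-free control measures that background, but neither control reveals location.

Integration at geh is therefore likely to be a substantial outcome, possibly the dominant one, although the proportion needs testing. Before ordering, design several variants, including more changes across the crossover region, and retain native flanks around the new attB, or remove the native site. Add parental RN4220 as a recipient, since integrase-dependent colonies there expose off-target integration. Screen roughly 20 colonies per transformation by PCR for both new junctions and for intact geh, using lipase loss on egg-yolk agar as a quick indicator. Accept only clones with sequenced intended junctions, intact geh and no free plasmid.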